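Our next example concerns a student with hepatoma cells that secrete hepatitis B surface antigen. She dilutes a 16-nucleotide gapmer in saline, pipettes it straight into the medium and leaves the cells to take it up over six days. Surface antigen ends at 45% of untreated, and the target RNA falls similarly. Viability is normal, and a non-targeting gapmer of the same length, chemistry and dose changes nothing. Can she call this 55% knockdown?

She can. A drop of about half deserves a second look when short DNA has been delivered with branched polyethylenimine, or PEI. Complexes of that polymer with unmodified DNA of around 30 to 40 nucleotides can reduce secreted surface antigen by that much without any sequence targeting, and the cells stay healthy. Neither ingredient does it separately, so in those experiments the baseline has to be a matched non-targeting complex.

Now look at how her gapmer reached the cells. It went into the medium in saline, and they took it up unaided. With no carrier in the well, there is no polymer complex whose activity she must account for. She has no reason to add PEI controls or compare transfection reagents.

So we read the experiment in the ordinary way. Her non-targeting gapmer sits at the untreated level, which means that either reference gives one minus 0.45, or 55%. The fall in target RNA is what we expect from a gapmer recruiting RNase H. She should report that figure with its variation across independent experiments.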